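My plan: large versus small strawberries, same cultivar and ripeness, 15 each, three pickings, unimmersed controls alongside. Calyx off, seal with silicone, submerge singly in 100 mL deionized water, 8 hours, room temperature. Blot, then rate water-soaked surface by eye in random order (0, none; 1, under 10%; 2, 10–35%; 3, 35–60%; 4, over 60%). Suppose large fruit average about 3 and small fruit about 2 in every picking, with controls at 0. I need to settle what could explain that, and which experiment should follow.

Immersion tests are best known from smooth fruit such as cherries, and they assume that the whole surface is wetted and that water enters through the skin. A strawberry has a thin, strained cuticle that readily admits water, and sealing the calyx wound closes the obvious artificial route. Strawberries can float, so they need gentle restraint, but the method suits them, and scoring soaked area captures their characteristic injury.

The visual scale could misrepresent irregular patches on a curved surface. However, scores of 2 and 3 have midpoints of roughly 22% and 48%. Misjudgments near a boundary would move some fruit in either direction, whereas a whole-class gap in three pickings would require a large, consistent bias with size. That is unlikely, although the averaged scores should not be converted into exact areas.

Geometry is also an unlikely source of a false difference. The score is already a fraction of the surface, and larger fruit have less surface per volume, so equal permeability would give them less uptake per gram. The controls at zero show that the damage requires immersion.

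The result would therefore mean that large fruit are more susceptible to water soaking. The likeliest explanation is that greater skin expansion has produced more cuticular microcracks, allowing faster local uptake and cell bursting. A stronger osmotic pull or weaker cells are the alternatives. The next experiment should weigh both size classes at intervals during immersion, express early uptake per unit surface area, and measure juice osmolality. Matched, previously unimmersed fruit should be dipped briefly in acridine orange and examined for infiltrated area by fluorescence microscopy. More infiltration and faster uptake at similar osmolality would support microcracking, uptake that tracks osmolality would support the osmotic explanation, and more damage at equal uptake would point to weaker tissue.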